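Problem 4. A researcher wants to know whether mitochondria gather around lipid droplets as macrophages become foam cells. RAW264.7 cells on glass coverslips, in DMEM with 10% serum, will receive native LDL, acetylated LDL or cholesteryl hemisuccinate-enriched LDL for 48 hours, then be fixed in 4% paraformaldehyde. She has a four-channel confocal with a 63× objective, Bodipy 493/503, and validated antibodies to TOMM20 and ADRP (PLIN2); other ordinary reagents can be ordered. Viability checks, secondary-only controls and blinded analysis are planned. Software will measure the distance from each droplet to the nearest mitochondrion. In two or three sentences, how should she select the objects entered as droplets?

The distance measurement means something only if the objects are the same organelle in all three treatments. The natural starting point is to threshold Bodipy 493/503, so first consider what that dye reports. It partitions into hydrophobic lipid wherever that lipid sits, and it cannot tell a cytosolic droplet from a loaded lysosome.

Next, follow each cargo. Native LDL uptake is limited by receptor downregulation and should give modest loading. Acetylated LDL enters through scavenger receptors, and much of its cholesterol is released, re-esterified and stored in true droplets. Cholesteryl hemisuccinate is an ionizable amphiphile that can accumulate in late endosomes and lysosomes and impair their processing of LDL. In that group, many round, bright objects may therefore be lysosomes full of undigested lipid. Because lysosomes have their own distribution and mitochondrial contacts, counting them could create or conceal a treatment effect, and blinding would not prevent it.

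Could size or shape separate the two? Swollen lysosomes overlap droplets in both, so neither will. Could serum-derived droplets mislead her? They are real droplets, and all groups receive the same serum, so they belong in the count. Could ADRP miss real droplets? It is the main droplet coat protein in macrophages, so biological omissions should be few, although Triton can strip it and extract lipid. Gentle permeabilization addresses that. Very small droplets will show overlapping signal instead of a resolved ring, which should also qualify.

Lysosomal contamination is a substantial risk rather than a certainty, but the selection rule holds either way. She should stain saponin-permeabilized cells for Bodipy, ADRP, TOMM20 and LAMP1, and enter as droplets only those Bodipy-positive objects that carry an ADRP coat and are not enclosed by LAMP1 in z-stacks. She should apply identical criteria to every group and report the excluded fraction for each, so that lysosomal storage is not mistaken for droplet formation.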